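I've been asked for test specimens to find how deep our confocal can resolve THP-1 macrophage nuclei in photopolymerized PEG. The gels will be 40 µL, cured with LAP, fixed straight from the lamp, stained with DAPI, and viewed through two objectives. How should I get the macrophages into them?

The obvious route sends cells through curing after they have differentiated, and what cells withstand can change with their state. THP-1 macrophages raised on plastic sometimes survive this poorly, perhaps because of radicals. Results vary between labs, so for a living culture I would cast monocytes, give 200 nM PMA for 72 hours in the gel, and check viability.

For that loss to mislead me, though, my measurement would have to depend on survival. These gels go directly into fixative, and a cell injured two minutes earlier still has a nucleus to stain. The imaging depth will be the same.

I'll differentiate on plastic, detach the cells, and suspend them at 5 million/mL. Then I'll cure for two minutes at 365 nm and 10 mW/cm², fix, and image.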